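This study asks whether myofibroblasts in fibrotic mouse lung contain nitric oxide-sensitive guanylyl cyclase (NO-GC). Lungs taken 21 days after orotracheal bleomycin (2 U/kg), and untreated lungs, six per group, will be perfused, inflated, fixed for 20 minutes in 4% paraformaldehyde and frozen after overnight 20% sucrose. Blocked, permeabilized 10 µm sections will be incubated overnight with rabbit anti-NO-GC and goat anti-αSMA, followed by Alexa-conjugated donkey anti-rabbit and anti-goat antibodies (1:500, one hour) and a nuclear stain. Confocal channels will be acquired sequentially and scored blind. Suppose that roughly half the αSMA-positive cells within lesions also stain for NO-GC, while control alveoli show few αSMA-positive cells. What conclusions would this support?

The interpretation depends on both signals being specific and belonging to the same cell. Direct binding of the secondaries could mimic expression, but it would have to label half the αSMA-positive cells distinctly while sparing their neighbours. Donkey anti-rabbit and anti-goat antibodies at 1:500 on blocked, perfused mouse lung are unlikely to do that. A fibrotic section without primaries would confirm this and reveal autofluorescence. Specificity of the NO-GC primary is separate and is best supported by knockout tissue or an independent antibody.

Cell identity also matters, because vascular smooth muscle and pericytes contain NO-GC and can express αSMA. Recognisable vessel and airway walls should be excluded. Closely apposed pericyte processes may inflate the count somewhat, but they are unlikely to explain half the cells in confocal optical sections when signal is assigned around individual nuclei. Sequential acquisition makes bleed-through minor.

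The result would support the conclusion that bleomycin injury produces an accumulation of αSMA-positive myofibroblasts, and that a substantial subset, roughly half at day 21, contains detectable NO-GC. The remainder have little or none by this method, suggesting a heterogeneous population. It would not establish that the positive cells derive from pericytes, that the enzyme is active, or that it promotes or restrains fibrosis, which would require lineage tracing and functional experiments.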